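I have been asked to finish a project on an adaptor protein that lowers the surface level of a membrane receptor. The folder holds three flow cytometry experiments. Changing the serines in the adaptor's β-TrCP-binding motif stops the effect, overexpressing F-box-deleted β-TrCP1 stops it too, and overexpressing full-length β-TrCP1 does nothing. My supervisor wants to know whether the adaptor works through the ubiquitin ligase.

The usual move is to count the mutant and the fragment as two confirmations, but both disable one site. One destroys it and the other covers it, so either could exclude some other partner. The full-length control cannot settle this, since it might let go of the motif sooner. So far I can claim only motif dependence.

What I most need is a knockout of both β-TrCP paralogs, plus an add-back line. In these and the parental cells, I will test wild-type adaptor and the mutant, dividing each readout by that line's empty-vector value because the baseline may shift. If wild-type activity falls to the mutant's level and add-back restores it, the motif's contribution needs the ligase in these cells. If wild type still beats the mutant, that supports a ligase-independent role.

Using siRNA would be quicker, but leftover ligase might sustain the effect, so survival would not show independence. The evidence behind this reasoning comes from one protein, and labs disagree about it. I will have to check our own cells.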